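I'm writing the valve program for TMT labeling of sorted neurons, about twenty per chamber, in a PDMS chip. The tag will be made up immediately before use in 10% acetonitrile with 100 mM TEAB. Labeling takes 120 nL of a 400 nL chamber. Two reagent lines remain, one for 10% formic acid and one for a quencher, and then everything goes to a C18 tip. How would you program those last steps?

Hydrolysis of the tag in such a watery solvent is what most colleagues would query, but preparing it at the last moment covers that.

My attention goes to the fact that you will finish the reaction inside the device. Published timings and reagents mostly come from tubes, where mixing is quick and the wall is a bystander. In a microchannel, the wall may be affected, and the only way out for the sample can be shut by a pocket of gas.

If you filled the spare line with the default, hydroxylamine, it would meet formic acid within the PDMS. That sequence can darken the channels and form bubbles, so some neuron digests might reach the tip only in part and appear to contain less protein. Nobody has established the mechanism. It's tempting to blame carbon dioxide from TEAB, but changing the quencher alone prevents the problem, so leave your buffer and pressures as they are.

Put 200 mM Tris, pH 8, in that line. After the labeling hour, deliver 40 nL for 50 mM final, and program a one-hour wait with shaking. Don't shorten this to the usual 15 minutes, as the liquids can need 20 just to mix. Once the Tris has had its hour, deliver 160 nL of your acid, reaching 5% in 320 nL, and send the samples to the tip.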